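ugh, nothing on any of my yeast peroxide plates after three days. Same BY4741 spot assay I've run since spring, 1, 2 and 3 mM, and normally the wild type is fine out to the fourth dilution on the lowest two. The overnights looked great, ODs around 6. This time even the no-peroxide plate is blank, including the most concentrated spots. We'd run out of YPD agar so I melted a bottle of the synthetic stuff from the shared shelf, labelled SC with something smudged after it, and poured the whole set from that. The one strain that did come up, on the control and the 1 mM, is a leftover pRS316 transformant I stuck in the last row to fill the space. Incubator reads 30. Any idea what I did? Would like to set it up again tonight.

That bottle was almost certainly SC minus uracil. BY4741 is a uracil auxotroph, and pRS316 carries URA3, which explains why only your transformant grew.

Pour fresh YPD tonight (per litre, 10 g yeast extract, 20 g peptone, 20 g glucose and 20 g agar), adding peroxide once it cools to about 50 °C. Keep the plates dark and spot once dry, using fresh cultures if you can.

If synthetic is all you have, add uracil to 20 to 80 mg/L, but peroxide sensitivity may differ from your YPD results. To confirm the cause, spread some sterile uracil on the old control plate and reincubate it, and the spots should appear within two or three days. Flag that bottle for the next person, too.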